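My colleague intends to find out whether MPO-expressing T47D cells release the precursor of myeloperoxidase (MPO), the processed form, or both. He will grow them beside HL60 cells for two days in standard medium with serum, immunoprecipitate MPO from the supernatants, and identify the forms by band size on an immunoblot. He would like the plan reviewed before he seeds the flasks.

The plan is sound. Peroxide in culture medium does irreversibly inactivate secreted MPO, even with serum and unequally between lines. If he were comparing how active the enzyme is on release, he would need catalase throughout growth, renewed daily and added again at harvest, followed by antibody capture and washing before the assay. His readout, however, is band size, and an immunoblot detects MPO whether or not it still works. He should use his standard medium and run the blot as proposed.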